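A barrier between an agent and its target can make a sound reaction look feeble. Antibodies to the hepatitis E capsid, for example, fail to neutralize particles cloaked in membrane. Serum that contains plenty of them then scores as negative, although it works once the capsid is exposed.

Similarly, a reagent aimed at the inner face of a cell's transporter protein may block binding only partly. Too little crosses the membrane, and with sufficient detergent the block becomes complete. Each assay ends up measuring access.

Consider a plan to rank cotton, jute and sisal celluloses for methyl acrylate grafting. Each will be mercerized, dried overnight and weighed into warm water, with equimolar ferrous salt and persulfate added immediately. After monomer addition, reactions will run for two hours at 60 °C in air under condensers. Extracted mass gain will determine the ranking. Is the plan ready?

Initiator and monomer must travel inward, as the antibody and the transporter reagent must, and pores narrowed by drying may obstruct them. The tightest fiber would then be wrongly judged the least reactive. With no membrane to dissolve, however, the treatment to try is swelling.

Dried, mercerized citrus cellulose scarcely grafts unless reswollen, probably for this reason, whereas excluding oxygen does not help it. These three fibers need their own check before ranking. Stir 0.5 g of each in 100 mL of water for 24 hours at room temperature, graft in that water, and compare with unsoaked portions in replicate. Wherever soaking helps, extend it until grafting levels off, leaving the atmosphere and iron ratio unchanged.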